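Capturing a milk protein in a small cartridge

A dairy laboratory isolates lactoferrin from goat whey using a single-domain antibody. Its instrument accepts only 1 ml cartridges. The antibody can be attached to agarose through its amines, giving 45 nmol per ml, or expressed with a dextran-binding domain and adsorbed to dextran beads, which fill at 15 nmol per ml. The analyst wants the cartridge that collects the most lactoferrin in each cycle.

Compare the cartridges by multiplying molar ligand density by targets bound per ligand. Anchoring through a domain tends to preserve activity, which makes it tempting, but the beads may fill with relatively few molecules.

If half the coupled antibodies work, agarose binds about 22 nmol/ml. If three quarters of the anchored ones work, dextran binds about 11, and even perfect activity would yield only 15. Agarose is therefore the expected winner. These fractions are untested for this antibody, so overload each cartridge and subtract the lactoferrin in the flow-through and washes from that applied.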